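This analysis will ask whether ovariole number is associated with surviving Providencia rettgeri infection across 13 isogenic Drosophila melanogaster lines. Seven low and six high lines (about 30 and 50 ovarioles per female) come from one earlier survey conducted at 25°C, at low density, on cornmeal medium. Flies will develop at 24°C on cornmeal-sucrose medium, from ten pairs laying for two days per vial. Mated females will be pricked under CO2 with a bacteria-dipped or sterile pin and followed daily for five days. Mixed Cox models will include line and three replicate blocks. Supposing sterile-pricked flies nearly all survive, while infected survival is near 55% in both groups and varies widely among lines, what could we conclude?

Let's imagine that we report no association and turn out to be wrong. The sterile pricks show that wounding and CO2 are tolerated, but they cannot tell us whether our high and low lines still differ in ovariole number. We borrowed those labels, and larval food, temperature and crowding all affect the trait.

How far would they have to shift? We would need to lose much of a 20-ovariole gap. Ovariole number is strongly heritable, and we are changing temperature by one degree, using similar food and limiting egg laying. Neighbouring lines might swap ranks, but the two groups should stay well apart.

We could also go wrong by reading too much into matching averages. Our comparison rests on seven lines against six, however many flies we prick. If the standard deviation among lines were roughly 20 percentage points, the 95% interval on the group difference would be roughly 25 points either way.

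We can conclude that infection causes the deaths and that survival varies among lines, probably for genetic reasons, with no detectable association with ovariole class. We should report the group hazard ratio and its interval, with line as a random effect. The result argues against a very large association while leaving a modest one possible.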